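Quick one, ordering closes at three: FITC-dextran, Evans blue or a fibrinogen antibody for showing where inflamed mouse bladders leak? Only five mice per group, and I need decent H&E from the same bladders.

Order the fibrinogen antibody. It detects the mouse's own leaked protein in formalin-fixed paraffin sections, so you can map leakage and get good H&E on adjacent sections from every bladder, without injections or splitting tiny samples. Choose a rabbit polyclonal validated for mouse paraffin IHC, which avoids mouse-on-mouse background. Add an anti-rabbit HRP polymer suitable for mouse tissue and DAB if you don't have them.

Fix the bladders at a consistent, gentle distension, for example with about 100 µl of formalin instilled and the neck tied, then immerse for about 24 hours. Uneven filling changes wall thickness enough to mimic or hide oedema. Bisect, embed both halves and cut 4 µm serial sections at three levels.

Start with the datasheet's retrieval, commonly citrate at pH 6 for 20 minutes, block endogenous peroxidase and try three dilutions around the recommended one. Include an uninflamed bladder and a no-primary control. Plasma inside vessels is your built-in positive control. Measure the stained area outside vessels blind, with one value per mouse, avoiding cut edges and forceps marks. The signal represents accumulated fibrinogen and fibrin, so it won't tell you exactly when the leak occurred.

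Evans blue is better for measuring total leakage over a set interval, but extraction uses up the tissue and the dye localises poorly in paraffin. FITC-dextran suits live imaging or whole mounts, but the ordinary form washes out during processing.

I'm assuming you mean leakage from blood vessels. If you mean urine crossing the urothelium, order lysine-fixable fluorescent dextran instead and instil it by catheter. Then fix the bladder, freeze half for fluorescence and embed half in paraffin for H&E.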